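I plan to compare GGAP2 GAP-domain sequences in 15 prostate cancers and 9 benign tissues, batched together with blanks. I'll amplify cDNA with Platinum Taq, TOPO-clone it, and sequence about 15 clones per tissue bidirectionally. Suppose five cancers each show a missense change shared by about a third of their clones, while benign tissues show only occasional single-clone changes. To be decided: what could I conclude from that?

If this result later proved wrong despite clean blanks and good traces, I would look first at the molecules entering the PCR. Taq lacks proofreading, and cloning preserves its mistakes, which readily explains your single-clone changes. For an error to reach a third of the clones, however, it must arise during reverse transcription or the first cycles from only a handful of templates. With even hundreds of amplifiable cDNA molecules, any one error stays below about 1%. You would need severe bottlenecks in five cancers and none of the benign samples, which is unlikely with reasonable RNA input. A quick qPCR would check that.

The other thing your controls cannot see is whether a real variant was acquired by the tumour. Five clones out of fifteen fits a heterozygous somatic mutation diluted by stroma, but it also fits an inherited allele, and unmatched benign tissues cannot settle that. Five different rare inherited missense variants in one short domain would be surprising. The same change in all five would make a polymorphism much more plausible, or RNA editing if it reads as A-to-G.

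You could reasonably conclude that about a third of these cancers express a GAP-domain missense variant in a substantial share of their GGAP2 transcripts, and that these are probably real sequence variants standing above the polymerase background. They are good candidates for somatic mutations, which you can establish by independently amplifying tumour genomic DNA alongside matched normal DNA. The clone fraction reflects expression, so it does not give the fraction of mutant cells. Five of fifteen against none of nine is also only suggestive of cancer enrichment (two-sided Fisher p of about 0.12), and any effect on GAP activity would need a functional test.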